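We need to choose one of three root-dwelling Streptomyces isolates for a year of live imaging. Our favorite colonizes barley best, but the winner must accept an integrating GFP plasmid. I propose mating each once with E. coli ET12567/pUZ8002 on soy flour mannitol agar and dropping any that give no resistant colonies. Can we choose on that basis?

That rule would reject Streptomyces sp. MC1, which yields clones carrying plasmid pSC001 on casein starch agar and none on yours. On casein starch, its yield is also typically 10 to 30 times greater with donor S17-1. Your isolates need not match it, but a similar quirk could cost you your favorite.

Mate each with both donors on both agars, using equal inputs and plasmid-free controls. Verify colonies by PCR at both plasmid–chromosome boundaries. Then choose the best colonizer that gives enough verified clones under any pairing.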